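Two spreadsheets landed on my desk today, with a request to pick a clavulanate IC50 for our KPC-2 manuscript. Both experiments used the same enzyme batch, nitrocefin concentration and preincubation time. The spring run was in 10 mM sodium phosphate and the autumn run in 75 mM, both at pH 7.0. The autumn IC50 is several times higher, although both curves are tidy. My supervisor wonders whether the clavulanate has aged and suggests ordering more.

Data like these arise when the buffer occupies the active site. Phosphate binds KPC-2 competitively, with a Ki close to 7 mM, so more phosphate means more clavulanate is needed for the same inhibition. The factor 1 + [phosphate]/Ki is about 2.4 for spring and 12 for autumn. That could explain a roughly fivefold gap, and it means even the spring value is probably inflated. A new bottle would not fix this.

I will repeat the titration with freshly dissolved clavulanate in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, with phosphate carryover below 0.5 mM. I need to remeasure the nitrocefin Km there as well, and keep the preincubation time unchanged.

To check my explanation, I will run replicate nitrocefin saturation curves at 10, 25, 50 and 100 mM phosphate, all at one pH and topped up with NaCl to equal ionic strength. Increasing Km with stable kcat would support competition. The manuscript gets the HEPES result with full conditions, and any phosphate values will be marked as apparent.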